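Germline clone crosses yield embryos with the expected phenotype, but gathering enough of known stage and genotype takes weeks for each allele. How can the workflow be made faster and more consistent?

The limit is usually the number of laying clone-bearing females, so I'd make one large cohort per allele and bank fixed embryos from it. Set up four to six bottles, flip them every day or two, and heat-shock second to third instar larvae for one to two hours at a measured 37°C on two consecutive days. Use ovoD if your alleles are viable over it, so every egg comes from a clone. Otherwise, use FRT GFP and hand-pick GFP-negative embryos before fixing. Run several alleles in parallel with a wild-type FRT control.

Put 100 to 200 females in a small cage with about half as many males, and give them two days on fresh yeast paste at 25°C. Discard the first hour's plate each morning, since retained eggs spoil the timing. Then take two-hour collections and age them to your window. Another two hours gives embryos two to four hours old, covering cellularization and gastrulation. Fix identically each time and pool in methanol at -20°C, where they keep for months for in situs and most antibodies.

Build genotyping into the stain by using fathers with a ftz-lacZ or hb-lacZ balancer, so that negative embryos are the maternal and zygotic mutants once the reporter is on. Check that about half stain, since a reporter can depend on the missing maternal product, as ftz-lacZ may on Grainyhead. If far fewer do, validate another marker before trusting negatives. If paternal rescue makes no difference to your phenotype, use wild-type fathers and skip genotyping, which doubles the usable yield. Confirm stage by nuclear density or membrane depth, because mutants may develop slowly.

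To find what is still slow, count one day's eggs and dissect ten females. If few have developed ovaries, clone induction is probably poor, so check the bath and add a shock. If the control lays well and one allele doesn't, suspect an oogenesis defect or a second mutation on that arm, and use more females or a cleaned chromosome. Plenty of unfertilized eggs calls for more young males.

For screening many genes, maternal Gal4 driving shRNA is quicker, though knockdown can be partial and you'll still need clones to compare alleles.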